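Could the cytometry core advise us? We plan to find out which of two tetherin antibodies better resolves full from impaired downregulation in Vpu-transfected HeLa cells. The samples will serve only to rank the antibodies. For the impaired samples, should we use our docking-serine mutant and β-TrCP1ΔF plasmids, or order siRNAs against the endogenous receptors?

Your two plasmids interfere at the same place, one changing Vpu's motif and the other occupying it. Both may keep out partners besides β-TrCP, so together they can't demonstrate a need for the ligase. Reports on that need conflict, and anyone claiming it should check their cells by double knockout and add-back.

For this to mislead you, though, your answer would have to depend on why tetherin stays on the surface. An antibody ranking doesn't. Whichever partner is excluded, both antibodies will face the same cells carrying the same amount of antigen.

Use the plasmids you have. Prepare wild-type Vpu, mutant, and Vpu plus ΔF samples, split each between the two titrated antibodies, and choose the one that better separates the impaired samples from wild type.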